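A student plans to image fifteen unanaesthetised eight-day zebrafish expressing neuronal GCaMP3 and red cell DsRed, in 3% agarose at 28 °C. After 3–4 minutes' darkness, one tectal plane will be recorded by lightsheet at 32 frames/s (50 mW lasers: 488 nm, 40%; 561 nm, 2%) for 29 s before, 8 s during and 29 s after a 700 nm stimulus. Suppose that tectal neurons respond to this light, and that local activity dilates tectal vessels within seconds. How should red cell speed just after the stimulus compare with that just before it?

My first thought is that the fish can see the imaging light. The 488 nm line is running at a nominal 20 mW, less at the sample, and switching it on after several minutes of darkness should excite the retina and tectum. If activity dilates vessels, the laser could change blood flow by itself. To reverse the comparison, though, that effect would have to be fading fast enough around the stimulus to outweigh the evoked rise, or hold the vessels fully dilated. The laser stays constant, and the sharpest onset response should have passed within the 29 s baseline. Full dilation seems unlikely after that adaptation, and I am given that the neurons still respond to 700 nm light. I would therefore expect the blue background to shrink the response without removing it.

I also wonder whether wider vessels must mean faster cells, since a fixed flow slows down in a wider tube. However, tectal vessels are a small parallel branch of the circulation, so their supply pressure stays roughly constant while their flow is free to rise. Lowering their resistance should raise speed, particularly in vessels so narrow that red cells barely fit. An isolated widened segment could behave differently, but it is unlikely to dominate the average.

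I expect red cell speed just after the stimulus to be modestly higher than just before it. Dilation should develop during the 8 s of light and outlast it by some seconds, with speed then returning towards baseline during recovery. I would use the last 10 s or so of the baseline for the comparison, keeping clear of laser onset.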